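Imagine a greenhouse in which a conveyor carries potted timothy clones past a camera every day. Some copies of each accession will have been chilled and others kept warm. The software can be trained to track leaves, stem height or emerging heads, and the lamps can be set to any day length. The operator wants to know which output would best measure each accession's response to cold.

Start with how a leaf total arises. For one shoot, N = A + rt, where A is the number of leaves at transfer to long days, r is the later rate of leaf appearance, and t is the time until the last leaf. Earlier heading guarantees a smaller N only if it shortens t without offsetting changes in A or r.

In greenhouse timothy clones, N usually stays almost constant even when cold nearly halves the time to heading, perhaps partly because leaves accumulate during chilling. A camera counts those same leaves and inherits the failure. Height is no substitute, since unchilled northern plants often extend headless stems.

The output must therefore be heading itself. For each treatment, calculate the fraction of plants headed by about day 100 and the mean days to heading among those plants.

Both quantities depend on light. At 12 h neither treatment flowers, and at 20 h unchilled plants can head despite needing cold in shorter days. Set and report 16 h, load both treatments together, and train the software on heads. Count earlier or more complete heading after chilling as a response.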